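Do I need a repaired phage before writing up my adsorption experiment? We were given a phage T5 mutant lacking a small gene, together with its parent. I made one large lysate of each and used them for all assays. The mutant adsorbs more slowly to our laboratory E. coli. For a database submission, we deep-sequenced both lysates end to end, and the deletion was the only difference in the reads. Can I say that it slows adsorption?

Yes, you can. A repaired phage is meant to address the possibility that some other mutation causes the phenotype. That is a real concern with gifted stocks checked only at the target, since plaque picking, passage and tube mix-ups can leave supposed partners with different backgrounds. Even a repaired phage can have that problem.

Your database submission already settles it. You compared the complete genomes of the lysates you assayed and found only the deletion, so the parent is a suitable control. Neither a rescuant nor another sequencing run is needed.

Analyse the assay normally. Plot the natural logarithm of the fraction of phage remaining free against time, and fit the initial straight portion. The adsorption rate constant is minus the slope divided by the bacterial concentration. Calculate it for each independent experiment, then report the mutant-to-parent ratio with a confidence interval.

Cite the sequence records in your methods. Also look at the annotation before crediting the missing protein specifically, because the deletion could affect a neighbouring or overlapping gene.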